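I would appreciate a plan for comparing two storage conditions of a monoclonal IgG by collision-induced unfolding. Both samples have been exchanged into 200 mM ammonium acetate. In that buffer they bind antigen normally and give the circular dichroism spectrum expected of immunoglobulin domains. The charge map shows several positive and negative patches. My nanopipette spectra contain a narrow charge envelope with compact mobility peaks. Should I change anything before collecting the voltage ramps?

You can proceed in 200 mM ammonium acetate. I would lower it for a disordered chain compacted by attraction between oppositely charged regions, since screening opens such chains and raises their charge states. Your binding and circular dichroism results show a folded antibody, whose domains do not rely on that long-range attraction. Keep the buffer, emitter size and gentle source settings identical for both samples. Isolate the same intense, compact, low charge state from each, apply identical voltage steps, and compare transition midpoints against the scatter between replicates.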